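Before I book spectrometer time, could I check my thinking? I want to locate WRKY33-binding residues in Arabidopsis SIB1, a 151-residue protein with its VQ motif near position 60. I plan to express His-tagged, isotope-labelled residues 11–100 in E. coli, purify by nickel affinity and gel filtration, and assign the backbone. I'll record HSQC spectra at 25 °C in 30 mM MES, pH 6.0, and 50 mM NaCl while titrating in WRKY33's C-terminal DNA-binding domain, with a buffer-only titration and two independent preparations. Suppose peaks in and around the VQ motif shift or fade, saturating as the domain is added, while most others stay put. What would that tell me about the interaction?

It would tell you that SIB1 residues 11–100 bind the WRKY33 C-terminal domain directly, and that the VQ motif and its neighbours are the likely binding site. I'd book the time.

With only two purified proteins in the tube, nothing else is there to bridge them. Changes that cluster in one stretch and then level off are what I'd expect from a specific, saturable site, whereas a pH drift or general aggregation would tend to give more scattered shifts or widespread signal loss. Your buffer titration covers dilution, and the second preparation covers reproducibility. Peaks that move smoothly suggest fast exchange, while those that fade suggest intermediate exchange or slower tumbling of the bound segment. Both belong on your map, bearing in mind that a perturbed residue may either touch WRKY33 or change conformation beside the contact.

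I do pause over the trimming, since you're dropping ten residues at one end and 51 at the other. Could that mislead you? It would matter if you saw no binding, or if the changes ran up against a cut end. But the motif sits roughly 40 to 50 residues from either end, and saturable binding would itself show that the fragment retains a working site. Extra contacts in full-length SIB1 might alter the affinity without undoing that finding.

So plot shift changes and intensity losses against residue number, and take the perturbed VQ stretch as your WRKY33-binding region.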